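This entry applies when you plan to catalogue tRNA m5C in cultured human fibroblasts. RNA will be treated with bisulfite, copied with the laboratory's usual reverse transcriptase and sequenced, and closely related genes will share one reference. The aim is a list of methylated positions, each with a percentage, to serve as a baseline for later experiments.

1. List each expressed member's base at every candidate site, because a shared reference hides C/U mixtures. Misread U is the suspected cause of retained C at zebrafish Met-CAT position 20 with TGIRT. The effect is not established in human cells, but checking is cheap.
2. Score sites with C in all members as C/(C+T), watching for unconverted stems and over-trimmed 5′ Ts, which also inflate retention.
3. Put mixed sites on hold. Do not call m5C or divide by the share encoding C, since division enlarges any contribution from U members.
4. Make untreated, AlkB-only and AlkB-plus-bisulfite libraries from the same RNA, because misreading rates cannot be carried between samples.
5. Try separating members by differences that survive conversion, then count Cs in each group. Never sort on the queried base, which is circular, or on other C/T differences, which bisulfite erases.
6. Log an artefact if U members read as C without bisulfite and alone do so after it. Log unresolved retention if members are inseparable. If C members retain C among converted neighbours, check for leftover m3C and send the site for independent validation.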